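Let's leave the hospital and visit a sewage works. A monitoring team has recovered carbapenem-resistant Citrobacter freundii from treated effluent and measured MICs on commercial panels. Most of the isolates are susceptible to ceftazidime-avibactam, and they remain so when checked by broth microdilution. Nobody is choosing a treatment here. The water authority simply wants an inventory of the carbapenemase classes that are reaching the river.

Screen all of these isolates for NDM, VIM and IMP genes, including the susceptible ones. You might expect such metalloenzymes to announce themselves, given that avibactam cannot stop them. But they run on zinc, and with the modest supply in routine media, some active producers pass as susceptible by both methods. You cannot correct the inventory with a fixed percentage, because the missed share differs from one collection to another. When you find a susceptible carrier, compare meropenem inactivation with and without EDTA. Its gene may simply be broken, so establish activity before offering zinc as the explanation.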